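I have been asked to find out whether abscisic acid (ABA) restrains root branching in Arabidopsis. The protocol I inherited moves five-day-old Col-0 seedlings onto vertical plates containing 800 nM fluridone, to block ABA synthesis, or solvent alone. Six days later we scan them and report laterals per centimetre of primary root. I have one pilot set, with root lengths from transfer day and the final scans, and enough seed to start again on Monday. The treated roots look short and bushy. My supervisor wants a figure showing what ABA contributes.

My first instinct is to blame the crowding on short roots and check total counts, or score only new growth. Either could mislead me. Fluridone raises the actual number of laterals on root that existed at transfer, apparently through a temporary auxin rise, and sharply lowers it on root made afterwards. Totals can cancel, and new growth shows only the loss. Day six also blends early auxin excess with later carotenoid deficiency.

So I need to follow the two zones separately.

1. I will mark every tip at transfer and scan daily. On the pilot scans, I can approximate the boundary by tracing the starting length down from the root–shoot junction.
2. At three to four days, I will count emerged laterals above and below the mark, record both lengths, and compare each zone with its solvent counterpart. This is the decisive step, because shortening cannot arithmetically inflate a count above the mark. Staging primordia would distinguish extra initiation from quicker emergence.
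3. For overall density, I will divide emerged laterals by the distance from the junction to the youngest emerged lateral, leaving out the bare tip.
4. Fluridone also blocks strigolactone production, so I will add back ABA and GR24 separately and treat mutants of both pathways. I expect no elongation rescue and wild-type responses, which would argue against either as the main cause.
5. I will measure auxin at 8 to 24 hours in roots alone, since shoots would dilute the rise. Auxin mutants may help, though their resistance is established mostly for elongation.
6. A second phytoene desaturase inhibitor should reproduce the pattern, or a resistant enzyme should suppress it.

I will also try 20 µM retinal, which can reverse both branching changes, and read elongation by day two, before that rescue fades. Retinal depletion itself is unproven. These timings rest on one plate setup, so I will check them against my daily scans.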